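Counting lateral roots is meant to show whether a treatment changes branching. In Arabidopsis seedlings moved onto the inhibitor fluridone, however, branches increase along the old root and decrease along new growth. The total may barely move, as can any sum of opposing responses.

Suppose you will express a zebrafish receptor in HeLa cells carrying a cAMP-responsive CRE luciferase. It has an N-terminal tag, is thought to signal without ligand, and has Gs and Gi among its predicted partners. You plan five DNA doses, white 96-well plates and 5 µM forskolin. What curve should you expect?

Two contrary influences converge on one measurement, which will report only their imbalance. Gs adds to the signal as the old root adds branches, while Gi subtracts like the new growth. The curve could therefore rise, fall or lie flat, understating either activity. Where the balance falls in HeLa cells has to be measured, and a flat curve rules out neither pathway, even with reporter headroom. Unlike root zones, pathways cannot be divided with a pen mark, so proceed as follows.

1. Run a forskolin dose-response in these cells.
2. Titrate receptor at zero, submaximal and high forskolin, initially 0, 5 and 50 µM, against matched empty vector. Low background favors detecting Gs, and high favors Gi.
3. Block Gi with pertussis toxin at submaximal forskolin. A dose-dependent rise above vector points to Gs.
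4. Compare Gαs/olf knockout and parental cells. Emerging suppression supports Gi.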